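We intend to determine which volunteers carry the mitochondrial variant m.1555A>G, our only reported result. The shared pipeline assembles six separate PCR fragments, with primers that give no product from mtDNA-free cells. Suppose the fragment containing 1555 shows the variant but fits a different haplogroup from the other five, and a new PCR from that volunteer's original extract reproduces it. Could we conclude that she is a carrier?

Nuclear copies would be the first concern for many, but your primer control addresses them.

A record built from separate tubes does invite another doubt. Several tubes can be exchanged together, so confirming one leaves the ownership of the others open. In a mitogenome, the odd fragment may be the only authentic one, and a successful repeat can lend credibility to a mostly foreign sequence.

That does harm only when a conclusion draws on the unrepeated fragments. Yours concerns one position, inside the very fragment that you would have recovered afresh from her DNA. The other five might well be someone else's, and her base at 1555 would be the same.

Yes, you could call her a carrier. Read the position in the new product as usual and report it. This answer needs no retesting of the other fragments.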